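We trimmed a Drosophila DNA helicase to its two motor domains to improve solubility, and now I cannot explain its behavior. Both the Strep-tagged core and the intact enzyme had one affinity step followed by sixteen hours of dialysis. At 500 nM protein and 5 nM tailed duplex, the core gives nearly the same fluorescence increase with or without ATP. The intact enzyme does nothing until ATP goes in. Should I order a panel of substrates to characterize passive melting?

Hold the order until you have compared the proteins' A260/A280, dialyzed the core further and retested its need for ATP. Sixteen hours clears most free nucleotide, but bound nucleotide can stay behind. Because a trimmed protein may hold what the intact one loses, parallel purification offers no guarantee. A single nucleotide on each core would outnumber your substrate a hundredfold.

Today, blank with each protein's dialysis buffer and take the ratios. A core near 1 beside an intact enzyme near 0.6 would be a strong hint. Estimate the load per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the tagged protein's molar extinction coefficient at 280 nm. This holds only if adenine nucleotide accounts for the surplus absorbance.

Over the next few days, reserve some starting material and give the rest repeated changes of dialysis buffer. Stop when the ratio flattens at around 0.6. Should it stay elevated, test for DNA or RNA. Run SDS-PAGE to make sure you have neither lost nor degraded the core.

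Then set up the four reactions that matter most: reserved and redialyzed core, at identical concentrations, each with and without ATP. If dialysis abolishes the unaided reaction and ATP brings it back, you have support for carryover. If ATP cannot bring it back, suspect harm to the protein.

Alongside this, put a core with its Walker A lysine changed to alanine through the same purification. An inactive mutant weighs against a stray enzyme. Check the fluorescence readout by resolving the products on a gel. If the depleted or mutant core still opens DNA unaided, order your panel and test for nucleases too.

This explanation rests on limited, indirect evidence and may not apply to your enzyme. Even a clean ratio cannot prove that every site is empty, which would need chromatography or mass spectrometry on a denatured sample.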